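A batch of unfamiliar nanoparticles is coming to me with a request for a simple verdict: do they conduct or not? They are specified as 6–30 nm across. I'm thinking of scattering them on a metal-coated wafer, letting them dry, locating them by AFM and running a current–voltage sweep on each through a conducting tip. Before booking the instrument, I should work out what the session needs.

My instinct is to trust any current once the tip is beyond the nanometre or two that tunnelling can cross. That could have me certifying an insulator as a conductor. There are setups on which the two look alike up to some 20 nm, conceivably through leakage between tip and substrate. Experience differs across labs, and some get next to no current through a few nanometres of material, so I can't borrow anyone else's threshold.

I'll begin with a known insulator about as tall as my particles, on the same kind of wafer, with the tip and force I'll use throughout. Sweeps on bare metal before and after will show that the tip is alive. If the insulator gives only noise, stray current is unlikely at that height, even for small particles.

If it passes current, I need to locate the cutoff. I'll measure insulating and conducting references from about 5 to 50 nm, to cover my batch and go beyond it. For every sweep I'll record how high the contacting tip is above the wafer. Diameter won't do, since a tip on a particle's shoulder sits lower than its top.

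Next I'll plot the slope around zero volts against height for the unknowns and both references, with bare metal marking the largest conductance I can measure. My cutoff is the height beyond which the insulator remains in the noise and the conductor remains high. Even the 30 nm particles have to clear it.

Should none clear it, I'll request thicker, continuous material, whose conduction would be supporting evidence rather than proof for single particles. I'll inspect its topography, as a loose heap can pass nothing even when a solid piece conducts.

I'll order both references today, give a qualitative verdict for particles above the cutoff, and report that current decides nothing either way for those below it.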